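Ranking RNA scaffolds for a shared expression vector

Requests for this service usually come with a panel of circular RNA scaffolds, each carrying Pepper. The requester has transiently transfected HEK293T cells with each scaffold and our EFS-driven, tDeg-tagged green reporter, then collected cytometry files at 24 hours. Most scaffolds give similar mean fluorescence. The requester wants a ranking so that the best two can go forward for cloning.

1. Inspect reporter-only cells before ranking anything. tDeg keeps them dark only within a window of expression. EFS can overshoot it, apparently by outpacing degradation, and the resulting background makes different scaffolds look alike.

2. Move the reporter to UbC and miniCMV. Test each with and without one reference Pepper construct, keeping aptamer expression comparable so that you isolate the promoter's effect.

3. Divide mean fluorescence with Pepper by mean fluorescence without it. Record whether you subtracted autofluorescence, since that raises the ratio. Expect roughly tenfold from UbC, sixfold from the weaker miniCMV and only twofold from EFS.

4. Take the highest ratio that comes with a nearly dark control and usable signal. Too little expression also costs you sensitivity. These expectations rest on limited evidence with four-copy mNeonGreen at 24 hours, so let your own comparison decide.

5. Rerun the scaffold panel with that promoter and a reporter-only control, then rank it. A tie under EFS is poor evidence that two scaffolds perform equally well.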